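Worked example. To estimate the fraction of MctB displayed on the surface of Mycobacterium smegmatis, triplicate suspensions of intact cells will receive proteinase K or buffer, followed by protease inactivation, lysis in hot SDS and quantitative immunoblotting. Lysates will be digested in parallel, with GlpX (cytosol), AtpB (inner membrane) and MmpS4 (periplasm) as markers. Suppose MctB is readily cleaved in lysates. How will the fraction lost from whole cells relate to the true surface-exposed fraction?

I think of protease shaving as a method suited to cells such as Gram-negative bacteria in even suspension, with protein domains projecting into the medium. It assumes that a protease of about 29 kDa can reach and cut everything on the outside. Mycobacterium smegmatis has a waxy outer membrane covered by glycolipids and capsular material, and it readily clumps. A protein could sit in that outer membrane, facing outward, while its cleavable sites remain buried in lipid or screened from the enzyme. Long protruding domains can be shaved from mycobacteria, but I have no assurance that MctB presents one.

Would the controls reveal this? Cleavage in lysate shows that MctB is digestible once the envelope is disrupted and both faces are accessible. It says little about cleavage in place. GlpX, AtpB and MmpS4 should all survive on intact cells, and they would survive equally well if the protease cut nothing at all. There is no positive control for surface digestion. The error could be large: if only a fifth of surface molecules were cut, a protein that was entirely on the surface would appear 80% internal.

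I also consider the opposite error, since proteinase K stays active in SDS and could digest MctB during lysis, or enter damaged cells. That would also degrade the internal markers, especially periplasmic MmpS4, so the design covers it reasonably well.

With those markers intact, I expect the fraction lost to underestimate any true surface fraction, possibly severely. It is a lower bound, and little or no loss would not show that MctB is internal. I would add a known surface protein, ideally one similarly embedded such as MspA with an exposed cleavable tag, and run a dose and time series on well-dispersed cells. I would also compare the result with an independent measure, such as labelling with a membrane-impermeant reagent checked against the same markers, before quoting a surface percentage.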